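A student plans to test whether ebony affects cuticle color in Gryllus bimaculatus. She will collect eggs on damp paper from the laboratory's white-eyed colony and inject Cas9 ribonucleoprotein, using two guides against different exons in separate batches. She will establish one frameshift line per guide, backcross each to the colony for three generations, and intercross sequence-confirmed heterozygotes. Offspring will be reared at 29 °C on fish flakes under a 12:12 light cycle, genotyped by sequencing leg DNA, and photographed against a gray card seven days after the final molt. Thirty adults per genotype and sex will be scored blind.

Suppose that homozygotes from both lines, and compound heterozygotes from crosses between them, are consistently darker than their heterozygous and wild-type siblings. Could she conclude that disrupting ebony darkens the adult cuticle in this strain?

Darkness in a photograph reflects how much light the cuticle returns to the camera, which depends on illumination and maturity as well as inherited pigmentation. The gray card allows exposure differences to be corrected, and photographing seven days after the final molt should avoid the rapid early phase of tanning. Shared diet and temperature, with comparisons within each sex, leave little reason for these influences to follow genotype. Leg sampling can cause wound melanization, but that is local and applies to every group.

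An already dark cricket might conceal additional melanin. That would complicate a negative result, but it cannot explain a consistent visible difference. The direction also makes biochemical sense, since Ebony joins dopamine to β-alanine to make a precursor of pale cuticle, and its loss leaves more dopamine available for dark pigment.

If ebony had no effect, darker homozygotes would require another cause, such as a linked variant or an off-target mutation. Three backcrosses would not reliably remove a closely linked change. However, different guides are unlikely to damage the same unintended gene, and separate recessive mutations should complement in the compound heterozygotes. Their darkness therefore points strongly to ebony. A shared colony variant would have to accompany both edited chromosomes while being largely absent from the unedited ones, which is a remote coincidence. Residual protein from either frameshift would not undermine a claim about disruption.

The white-eyed background deserves attention because eye pigment mutations can also affect the handling of other pigments or amines. Yet all the compared siblings share that background, so it cannot by itself produce the difference. It could modify the size of the effect, but the conclusion is already confined to this strain.

None of these alternatives poses a substantial risk, and she should go ahead as planned. With the supposed results, she could conclude with high confidence that disrupting ebony darkens the adult cuticle in this strain under these rearing conditions.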